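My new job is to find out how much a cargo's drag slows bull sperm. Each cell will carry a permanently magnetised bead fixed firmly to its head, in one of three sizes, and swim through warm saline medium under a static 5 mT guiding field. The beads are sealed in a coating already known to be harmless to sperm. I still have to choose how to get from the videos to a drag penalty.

Toxicity is what everyone will ask about, and the sealed coating answers that.

I'm more interested in the load doubling as a handle. When something drives itself by flexing, both loading it and steadying it can change how it flexes. A speed difference then mixes altered resistance with altered propulsion.

Each bead adds drag, but also lets the field oppose the head's turning, and the three sizes may do so unequally. If steadying helps, a comparison of guided cells with bare ones would hide part of the cost, and I'd report the cargo as cheaper than it is.

I have grounds to suspect that direction. In 20 µm magnetic caps, bull sperm can go about 1.6 times faster at this field strength with no change in beat rate, recovering much of the distance per beat lost to the cap. Restrained yaw probably changes the waveform. Whether a bead does the same is something I'll have to find out.

So I'll measure load and guidance separately. I'll film bare cells, and then each bead size at zero and 5 mT, for three seconds at 500 frames per second. Positions smoothed over 0.1 seconds will give speed, and tail curvature will give frequency. Field-free distance per beat, compared with that of bare cells, will be my first estimate of the drag penalty, with any frequency change listed beside it. The difference between field on and field off will go in its own column as the effect of steering.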